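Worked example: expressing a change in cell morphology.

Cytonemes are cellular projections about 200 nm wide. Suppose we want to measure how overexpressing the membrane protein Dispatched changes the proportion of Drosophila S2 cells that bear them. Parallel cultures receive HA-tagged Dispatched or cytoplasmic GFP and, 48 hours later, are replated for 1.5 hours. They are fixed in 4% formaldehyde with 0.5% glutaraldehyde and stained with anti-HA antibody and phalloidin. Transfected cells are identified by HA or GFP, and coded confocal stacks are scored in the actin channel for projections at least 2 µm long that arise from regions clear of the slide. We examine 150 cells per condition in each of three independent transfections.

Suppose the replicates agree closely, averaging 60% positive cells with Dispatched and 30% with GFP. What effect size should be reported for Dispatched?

The outcome is a proportion of cells, so the effect can be expressed as both a difference and a ratio. First, though, could such thin projections be counted more readily in one condition? A membrane protein can outline a cytoneme much better than cytoplasmic GFP, so scoring by the tags could favour Dispatched. Here the tags only identify transfected cells. Projections are scored from the same phalloidin stain in coded stacks, after the same fixation, so both groups are measured in the same way.

The absolute difference is 60% − 30% = 30 percentage points, and the ratio is 60/30 = 2.0. Each condition contributes 450 cells, but the independent units are the three transfections, so the confidence interval should be calculated from the three paired comparisons.

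We should report that Dispatched overexpression doubled the proportion of cytoneme-bearing cells relative to GFP, from 30% to 60%, an increase of 30 percentage points.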